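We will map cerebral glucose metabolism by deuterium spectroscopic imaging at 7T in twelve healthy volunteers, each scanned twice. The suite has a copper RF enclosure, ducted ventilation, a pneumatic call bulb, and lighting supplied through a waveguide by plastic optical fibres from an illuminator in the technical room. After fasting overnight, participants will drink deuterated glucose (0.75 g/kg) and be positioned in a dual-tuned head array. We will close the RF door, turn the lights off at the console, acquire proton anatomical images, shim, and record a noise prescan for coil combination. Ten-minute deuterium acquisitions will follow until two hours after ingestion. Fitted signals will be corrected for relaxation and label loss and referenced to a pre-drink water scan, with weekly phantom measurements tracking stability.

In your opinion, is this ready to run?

Stable weekly phantoms would not expose an error that arises only while a volunteer is in the scanner. The places to look are therefore the room conditions, the reference scan and the participant's physiology.

Deuterium resonates near 46 MHz at 7T, and its weak signal could suffer interference that leaves proton images near 300 MHz untouched. Lighting electronics inside the enclosure could cause this, particularly if their state differed between phantom and human sessions. Here, however, the illuminator is outside, and plastic fibres provide no conductor to carry interference through the waveguide. The call bulb is pneumatic and the ventilation is ducted, so neither adds an evident source. The noise prescan also follows door closure and switching off the lights, so the coil weights reflect the actual acquisition conditions.

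The pre-drink water reference implies repositioning before the metabolic scans, which could change array sensitivity in a way no phantom would register. However, a head array restricts placement, deuterium fields vary fairly smoothly, and likely shifts of roughly a few millimetres are small beside typical voxels of a centimetre or more. The residual error should mostly add scatter, which the repeat visits will reveal. Taking the reference before the drink also avoids the larger bias from labelled water accumulating during metabolism.

Oral absorption varies, and glutamate and glutamine labelling may still be rising at two hours. That would complicate absolute flux estimates without a blood input curve, but the stated aim is metabolic mapping, for which fasting, weight-based dosing and timed acquisitions are suitable. Setup will consume some early uptake, when downstream labelling is still weak. Relaxation and label loss are already corrected, while field drift is about 6.5 times smaller in hertz than for protons and can be accommodated when each frame is fitted.

The study is ready to run as planned. On the stated facts, the risk of a hidden systematic error appears low, and confidence in obtaining interpretable maps of labelled metabolites is fairly high.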